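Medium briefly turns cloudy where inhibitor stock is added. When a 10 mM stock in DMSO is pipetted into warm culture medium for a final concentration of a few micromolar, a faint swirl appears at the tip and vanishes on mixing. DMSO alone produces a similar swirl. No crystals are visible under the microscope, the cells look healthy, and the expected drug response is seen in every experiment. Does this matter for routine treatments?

No, this doesn't matter for routine treatments. DMSO and medium have different refractive indices, so they bend light unevenly until they mix. The same swirl with DMSO alone, together with no crystals and a consistent drug response, gives you no reason to suspect that compound is being lost.

Carry on adding the stock to warm medium and mixing promptly before it reaches the cells. Keep final DMSO at or below 0.1%, matched in the vehicle control.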